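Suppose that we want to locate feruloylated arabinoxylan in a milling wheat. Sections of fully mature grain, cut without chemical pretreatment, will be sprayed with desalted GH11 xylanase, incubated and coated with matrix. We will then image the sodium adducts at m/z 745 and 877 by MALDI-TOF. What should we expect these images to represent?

Loss of the ferulate esters is the obvious concern, but these sections meet no alkali that would strip them.

Less obviously, each product is identified by mass alone. Any abundant neighbour that shares a target's position is counted with it and inflates the result. This happens in young wheat, where arabinoxylan is so heavily acetylated that the M+2 isotopes of fragments at 743 and 875 mask the weak feruloylated peaks. Such tissue needs acetylxylan esterase alongside the xylanase.

Masking, however, requires acetylated fragments to greatly outnumber feruloylated ones. Our grain is mature, and at that stage xylanase alone reveals the feruloylated oligomers. We can expect the images to show their relative distribution.

Proceed as planned, spraying about 5 U/mL xylanase at 0.3 µL/mm² and incubating for three hours at 40 °C in saturated humidity. Report feruloylated signal relative to nonferuloylated signal.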